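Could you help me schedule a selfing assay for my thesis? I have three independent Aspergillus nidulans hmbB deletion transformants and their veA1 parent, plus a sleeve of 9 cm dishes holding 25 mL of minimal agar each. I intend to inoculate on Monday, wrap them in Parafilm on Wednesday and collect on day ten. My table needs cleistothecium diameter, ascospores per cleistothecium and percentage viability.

Your schedule could understate diameter twofold and yield by hundreds of times, even with a perfect parental control. These mutants fruit poorly when wrapped, and merely unwrapping shallow plates will not help.

1. Pour fresh dishes with 40–45 mL each and leave them unsealed throughout. Include complete medium, where this approach is known to work.
2. Use your existing plates for wrapped and unwrapped comparisons, with complete-medium equivalents. Evidence for the best depth is slim, so check it in your dishes.
3. Inoculate centrally and incubate in the dark at 37 °C, outside any airtight box. Watch for drying.
4. Collect separate sets after two, four and six weeks. Base your table on week four, since spore numbers keep climbing but expect essentially none alive by week six.
5. Look along the colony rim for the scarce bodies near 200 µm. Tally them apart from miniatures, then clean, measure and crush ten or more singly for counting.
6. Spread 100,000 or more mutant ascospores, pooling as needed. Percentage viability is 100 × colonies / ascospores spread.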